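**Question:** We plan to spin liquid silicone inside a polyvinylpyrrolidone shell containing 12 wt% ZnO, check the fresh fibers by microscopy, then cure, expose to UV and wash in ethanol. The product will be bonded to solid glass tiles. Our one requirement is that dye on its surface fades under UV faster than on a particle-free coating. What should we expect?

**Best answer:** You are inspecting an intermediate, which can promise too much whenever success depends on a later step that the inspection misses. Wounded Hydra of one strain, for instance, switch on head-forming genes without going on to grow extra heads.

In your material, the vulnerable step is losing the shell. When it carries ZnO around uncured silicone, handsome fibers can merge into a nearly airtight film. That is why people making breathable membranes should cure and wash first, then attach the particles under UV.

For that to hurt you, though, your result would have to depend on open pores. Your coating sits on glass and treats dye on its surface. It may well become a film, but such films still degrade dye well. Expect faster fading than on your UV-exposed control, and keep the ZnO in the shell as planned.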